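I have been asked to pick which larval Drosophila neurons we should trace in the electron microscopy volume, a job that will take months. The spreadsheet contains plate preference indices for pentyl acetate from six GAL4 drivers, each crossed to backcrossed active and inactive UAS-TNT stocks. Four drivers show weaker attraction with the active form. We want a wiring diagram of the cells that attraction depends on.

The usual approach ranks drivers by active versus inactive TNT, but the active stock can apparently lower attraction by itself, even when backcrossed and at saturating doses. I could spend months tracing false hits. Evidence for this is narrow, so I will check our stocks by crossing both to the background strain. I will fix the lowest dose at which these driverless larvae and the inactive driver controls are all normally attracted, then retest everything together. A driver earns tracing only if its silenced larvae score significantly below both its inactive control and active TNT alone.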